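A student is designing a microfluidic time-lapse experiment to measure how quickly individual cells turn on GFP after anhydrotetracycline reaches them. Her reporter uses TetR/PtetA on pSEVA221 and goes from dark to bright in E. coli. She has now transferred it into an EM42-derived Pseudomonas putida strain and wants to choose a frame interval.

Question 1. What should she expect to film?

Answer: The cells will probably start bright, with roughly onefold induction. Regulation can vanish in this host despite low copy number, leaving no onset to time.

Question 2. What should she measure first?

Answer: She should image induced, uninduced and empty-vector cells of both species over two hours, then calculate (induced − empty)/(uninduced − empty) from median intensities.

Question 3. Does the expectation cover every Tet system?

Answer: No. Evidence is thin and mixed, and some identically named designs work, so each cassette and backbone needs checking.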